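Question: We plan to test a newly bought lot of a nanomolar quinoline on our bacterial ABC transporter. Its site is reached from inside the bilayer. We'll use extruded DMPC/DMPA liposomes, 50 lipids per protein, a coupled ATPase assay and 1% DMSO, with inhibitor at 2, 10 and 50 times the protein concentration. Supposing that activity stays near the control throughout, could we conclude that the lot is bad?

Best answer: You would be judging an agent by its effect on something embedded in other material. A blank in that arrangement has two readings, since an agent that never gets there looks just like one that doesn't work. Antibiotics can fail this way against bacteria inside implanted catheter pieces, probably because tissue plugs the tubes, and yet work when the pieces are slit open.

Your liposomes could be providing the shelter, in which case you would underestimate potency and send back a good compound. A healthy control rate wouldn't exclude this, because lipids can support activity while masking inhibition.

So no, a flat line wouldn't condemn the lot. In DMPC/DMPA, substantial inhibition can take around 300 molecules per transporter, some thirty times the requirement in native-like POPE/POPG. That figure rests on little evidence, and weak penetration is just the suspected cause, but your whole range falls below it.

Make POPE/POPG (4:1) liposomes at the same lipid ratio and extend both series from equimolar to at least 300-fold. Hold preincubation at one hour at room temperature, and give each series a DMSO control. The highest doses may disrupt the membrane, so judge the lot mainly by the low end in POPE/POPG, where a good one should inhibit.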